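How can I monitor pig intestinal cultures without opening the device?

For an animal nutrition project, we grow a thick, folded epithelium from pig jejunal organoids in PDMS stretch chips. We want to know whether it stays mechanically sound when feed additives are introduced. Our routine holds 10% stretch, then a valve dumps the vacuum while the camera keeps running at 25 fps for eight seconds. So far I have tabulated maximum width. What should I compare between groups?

Best answer: Those eight seconds after venting are your useful data. Maximum width mainly reports the silicone, but thick, soft epithelium can appreciably slow the rebound.

Turn width into strain, skip the initial snap and fit ε(t) = ε_rest + A·exp(−t/τ_c). Compare this retardation time, τ_c, with the same chip's value after cell removal, keeping valve and lines identical. Deteriorating tissue should close the gap.

Experience with Caco-2 is mixed, and pig tissue needs its own calibration. Strip a healthy spare to see whether the gap exceeds variation between releases.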